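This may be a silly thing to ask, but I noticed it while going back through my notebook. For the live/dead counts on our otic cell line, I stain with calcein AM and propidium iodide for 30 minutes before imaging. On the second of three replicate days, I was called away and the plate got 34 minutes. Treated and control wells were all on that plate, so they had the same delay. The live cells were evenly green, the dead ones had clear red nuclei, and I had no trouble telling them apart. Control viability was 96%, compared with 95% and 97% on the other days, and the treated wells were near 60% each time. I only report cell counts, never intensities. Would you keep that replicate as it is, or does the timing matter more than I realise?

Yes, keep it as it is. Four extra minutes is well within the usual staining window for calcein AM and propidium iodide. It might make the green slightly brighter, but you count cells, and live and dead were easy to tell apart. Treated and control wells shared the delay, and the results match your other days.

Leave the 34 minutes in your notebook and analyse all three replicates together. In the methods, "approximately 30 minutes" covers it.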